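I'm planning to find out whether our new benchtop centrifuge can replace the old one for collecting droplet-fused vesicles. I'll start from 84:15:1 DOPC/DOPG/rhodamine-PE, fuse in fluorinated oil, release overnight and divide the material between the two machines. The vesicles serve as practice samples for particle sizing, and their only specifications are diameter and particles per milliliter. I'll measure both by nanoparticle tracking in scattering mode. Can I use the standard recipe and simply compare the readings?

This is the preparation in which the lipid ratio moves. After fusion, release and pelleting, DOPC and rhodamine-PE are retained about a third as well as DOPG. If I were interpreting charge-dependent binding or reporting the membrane's composition, I'd need to compare product and input by LC-MS/MS, and perhaps pilot a different recipe.

Here, though, the only things that matter are size and number, and I'm measuring each directly. I am not inferring a count from dye brightness or from the mass of lipid used. Whether the shift comes from lipids entering the oil or from the spins favoring certain vesicles, the readings still describe the particles that I collect. The ordinary mix is fine, and I can do the comparison in the ordinary way.

1. I'll prepare the usual 84:15:1 mix and take it through fusion and release. Lowering DOPG would serve no purpose and might cost me vesicles.

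2. I'll gently mix the released suspension and divide it into equal volumes in matching tubes.

3. I'll run both centrifuges at the same relative centrifugal force, time and temperature, then resuspend the pellets in equal volumes of the same buffer.

4. I'll check a buffer blank, dilute each sample into the tracker's working range, and record it with identical camera and detection settings.

5. I'll correct the counts for dilution and compare concentration and size distribution within each pair, repeating with independent preparations to see the normal variation.

6. I'll write down 84:15:1 as the starting recipe, together with the spin settings and the measured diameters and counts.

Those measurements answer the whole question, so there is no lipid analysis to book. I'll go ahead with the standard recipe, and switch to the new centrifuge if its samples meet both specifications.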